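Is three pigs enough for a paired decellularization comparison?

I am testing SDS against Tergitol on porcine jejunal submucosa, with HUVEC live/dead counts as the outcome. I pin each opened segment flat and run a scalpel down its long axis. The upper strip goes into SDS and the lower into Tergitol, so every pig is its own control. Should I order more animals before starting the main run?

First change the allocation so that both detergents get smooth tissue and wrinkled tissue from every pig. These two regions lie side by side, and your cut may give one to each detergent. More pigs would only make a biased answer more precise.

With the serosa off, photograph the sheet and cut where the texture changes. Note thickness and native DNA to back up your labels. Subdivide each region and draw lots for SDS or Tergitol.

Culture for at least a week, as early rankings can flip. For every pig, work out SDS minus Tergitol on smooth tissue, then on wrinkled tissue. Give each mean difference a confidence interval, with n equal to the number of pigs, and merge them only if they agree. The spread of those differences will guide your animal order.

Smooth tissue may have an advantage of roughly forty viability points, which can swamp a detergent effect without showing in residual DNA, collagen or histology. That size is not well established, so measure it yourself by comparing regions under one detergent.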